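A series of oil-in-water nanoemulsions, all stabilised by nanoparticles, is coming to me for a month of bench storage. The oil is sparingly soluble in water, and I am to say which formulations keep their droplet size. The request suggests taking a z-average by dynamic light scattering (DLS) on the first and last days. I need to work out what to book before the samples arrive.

Two matching z-averages would not justify a pass. In the PGMA–PTFEMA and n-dodecane system, weeks of Ostwald ripening can leave that figure almost untouched while polydispersity ends up around double. I can't say what makes the average so unresponsive, but any explanation would leave me needing to see the whole distribution. My samples are possibly susceptible too, so each gets a direct check.

That means analytical centrifugation alongside DLS, on replicates, starting on day one. I cannot recover a fresh baseline afterwards.

I will keep the dilution and spin programme fixed and enter the oil's density, treating the sizes as comparative because the particle shell is left out. Then I will superimpose the initial and final volume-weighted curves, looking for a shift, a tail or a second peak, and list their means and standard deviations. Anything that widens or gains coarse droplets beyond replicate scatter counts as changing. Formulations for which the techniques agree can have routine month-long checks by DLS, including polydispersity.

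I am booking both instruments for both dates.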